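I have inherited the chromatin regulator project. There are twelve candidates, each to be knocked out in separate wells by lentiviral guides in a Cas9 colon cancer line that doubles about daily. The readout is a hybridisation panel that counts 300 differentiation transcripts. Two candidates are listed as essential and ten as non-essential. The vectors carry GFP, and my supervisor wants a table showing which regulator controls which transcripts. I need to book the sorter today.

The natural first move is to grow the wells for two weeks so that editing finishes, then sort and count. But what would I be sorting? GFP marks delivery, and many green cells will still make functional protein. Those could overtake the knockouts, or the knockouts could adapt. A strong response at days 3–5 might be gone by day 7, even for my ten non-essential candidates. The panel averages over cells just as sequencing does, so changing instruments gives me no protection.

With null fraction f and true fold change r, I would see roughly 1 − f + fr. A transcript that halves would fall 20% if f were 0.4, and only 5% if f slipped to 0.1. The booking date is my biggest decision.

First, I'll reserve days 2, 3, 4, 5 and 7 for a pilot, each with its own controls. Not every lab sees fading, and a long-lived protein could respond later, so I need to check our cells.

Second, I'll follow the GFP percentage relative to transduced cells without Cas9, and save material each day to measure frameshifts or protein. Losing signal and frameshifts together would point to selection. Losing signal while protein stays absent would point to compensation.

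Third, I'll take the earliest reproducible day before dropout. If the pilot is refused, I'll book day 4 for the ten and day 2 for the essential pair.

Fourth, I'll plan for small effects, with three guides each, eight replicates, enough cells for the panel, and both non-targeting and safe-locus cutting controls. My starting cutoffs will be FDR below 0.1 and absolute log2 fold change above 0.2.

Finally, I'll correlate effects across guides, neighbouring days and a fresh transduction. The table will say that hits may be indirect, and any blank row based only on late cells will read "unresolved".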